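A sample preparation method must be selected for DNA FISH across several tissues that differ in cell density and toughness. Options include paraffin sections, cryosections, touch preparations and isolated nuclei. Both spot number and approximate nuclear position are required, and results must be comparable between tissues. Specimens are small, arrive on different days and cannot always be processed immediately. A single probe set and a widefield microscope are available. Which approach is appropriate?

Use cryosections of uniformly fixed tissue. They preserve nuclear shape and cell identity, suit most tissues, and allow specimens to be banked and hybridized together.

1. Fix pieces no thicker than 3 mm on arrival in 4% formaldehyde at 4°C for a constant period, such as 12 to 16 hours. They can then wait a few days in cold PBS.
2. Infiltrate with 30% sucrose until they sink, freeze in OCT and store at minus 80°C.
3. Cut sections thicker than the largest nuclei, usually 12 to 20 µm, onto charged slides. Include a reference tissue on every slide to reveal batch differences.
4. Heat in 10 mM citrate, pH 6, at 80°C for about 20 minutes and permeabilize in 0.5% Triton. Titrate pepsin for tough tissues, aiming for equal detection efficiency across tissues.
5. Denature with probe in 50% formamide mix at about 80°C for 5 minutes, hybridize at 37°C for one or two nights, and wash as specified for the probe.
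6. Collect stacks at 0.3 µm steps and deconvolve. Score only complete, separable nuclei, because truncation removes spots.
7. Score about 100 nuclei per specimen and at least three specimens per tissue, expressing position relative to nuclear size and shape.

Pilot the densest and toughest tissues first, looking for the expected count in roughly 85 to 90% of complete normal nuclei.

If crowding prevents reliable counting, isolate nuclei from thick sections of the same blocks, doing so for every tissue, and retain the sections for position. Isolation gives cleaner counts but loses tissue context and can favour certain cell types.

Paraffin is preferable when archival material must be included or a tissue will not cryosection, although it brings more autofluorescence and needs harsher pretreatment. In that case, embed all tissues in paraffin so that method is not confounded with tissue. Touch preparations suit rapid counts from soft, fresh specimens, but they flatten nuclei and sample fibrous tissue poorly.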